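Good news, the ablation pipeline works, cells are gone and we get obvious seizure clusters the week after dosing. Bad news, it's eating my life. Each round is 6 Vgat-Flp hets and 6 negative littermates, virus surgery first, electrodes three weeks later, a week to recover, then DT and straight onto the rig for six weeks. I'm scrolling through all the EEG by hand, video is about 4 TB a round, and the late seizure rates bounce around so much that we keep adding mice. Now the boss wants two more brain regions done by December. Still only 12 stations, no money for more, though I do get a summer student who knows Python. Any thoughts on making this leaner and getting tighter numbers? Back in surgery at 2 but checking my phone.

Before scaling up, check that the late seizures come from the ablation. You have no pre-DT baseline, and your controls differ in genotype. Injected, implanted Vgat-Flp hets can seize without ablation, about as often as mice weeks after DT, though this may vary by colony. The early clusters fit ablation, but background seizures or ordinary clustering could explain the late scatter.

1. Allow two weeks of recovery, then record one to two weeks before DT. If any implanted hets are still undosed, start with them. If they seize, you can claim at most that ablation worsens epilepsy, so test implant-only hets and consider another driver before adding regions.

2. Replace most negative littermates with Flp hets given reporter virus and DT, or receptor virus and saline. Randomize hets within each round. Keep a few negatives across the study for DT toxicity, reported separately.

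3. Record from baseline through four weeks after DT and analyze by week, since seizures can subside and return. Subsample your existing files first to see what you'd lose. If the early clusters answer the question, one baseline week plus two from the first dose doubles your throughput, and that's how I'd screen the new regions.

4. Have the student build a detector using line length in two-second windows, normalized to each mouse. Tune it on your scored files, test it on held-out mice, and aim for at least 95% sensitivity. You then review only candidates, blinded, plus a few random hours.

5. Keep all EEG, but once the detector is validated, save video only for two minutes either side of events. Meanwhile, H.265 at 720p and 15 fps should help.

6. Combine virus and electrodes in one surgery if the geometry allows, then run the baseline during the last part of expression.

7. Stop adding mice as you go, which inflates false positives. Fix the sample size and primary endpoint now (change in seizure rate, ablated versus control hets), and use a negative binomial model accounting for mouse, baseline and hours recorded.

I'd promise the boss early-window results for both regions by December, with long follow-up only where seizures exceed the het controls.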